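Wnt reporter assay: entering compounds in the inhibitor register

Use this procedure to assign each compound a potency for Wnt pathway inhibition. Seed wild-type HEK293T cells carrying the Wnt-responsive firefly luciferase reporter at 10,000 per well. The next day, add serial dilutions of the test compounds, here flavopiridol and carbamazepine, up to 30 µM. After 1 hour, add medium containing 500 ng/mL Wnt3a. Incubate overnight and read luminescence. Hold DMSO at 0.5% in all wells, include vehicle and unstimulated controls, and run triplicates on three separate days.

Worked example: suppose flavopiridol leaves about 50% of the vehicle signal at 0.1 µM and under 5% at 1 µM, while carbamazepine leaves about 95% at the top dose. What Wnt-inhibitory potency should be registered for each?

Let's trace what has to happen before we see light. Wnt3a binds its receptors, β-catenin accumulates and activates TCF, RNA polymerase II transcribes luciferase, and living cells translate it. Blocking any step lowers the signal, but only the early ones are specific to Wnt.

Now we place flavopiridol on that chain. It inhibits cyclin-dependent kinases, notably CDK9, which polymerase II needs for productive elongation at most genes. In cells, it suppresses transcription broadly at roughly 0.1 to 0.3 µM, and overnight exposure adds growth arrest and some cell death. We see half the signal at 0.1 µM and almost none at 1 µM, so this effect is large enough to explain the entire curve. We would expect an unrelated inducible reporter to fall in much the same way.

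Can our controls separate the two readings? Vehicle and unstimulated wells define the assay window, but neither tells us whether treated cells can still express a gene. A viability test would not settle it either, because cells can remain alive with transcription shut down. We need a Wnt-independent firefly reporter run with the same doses and timing, ideally an inducible one, since luciferase already made from a constitutive promoter can mask inhibition.

For carbamazepine, 95% of vehicle is within ordinary assay scatter, so we have no curve to fit.

We should register carbamazepine as inactive in this assay, with an IC50 above 30 µM. For flavopiridol, we should register no Wnt potency, and note an apparent reporter IC50 of about 0.1 µM, most likely caused by general transcription inhibition. The procedure should require clear selectivity over the control reporter before any compound is entered as a Wnt inhibitor.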